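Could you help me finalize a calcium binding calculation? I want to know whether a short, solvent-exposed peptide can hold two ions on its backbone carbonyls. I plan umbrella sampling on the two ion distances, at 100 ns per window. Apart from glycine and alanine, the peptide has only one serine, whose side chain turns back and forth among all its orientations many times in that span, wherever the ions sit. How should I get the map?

Use ordinary umbrella sampling. Extra maps become necessary when a residue's rotamer changes the forces on the ions and the windows fail to average over it. Even a backbone ligand can make a map depend on its rotamer, as F357 does in CLC-ec1.

Your serine turns over many times in every window, so each window already weights its rotamers properly. Bias only the calcium distances, discard equilibration, and confirm overlap and convergence. Then combine the windows with WHAM or MBAR and judge two-ion binding from that single surface.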